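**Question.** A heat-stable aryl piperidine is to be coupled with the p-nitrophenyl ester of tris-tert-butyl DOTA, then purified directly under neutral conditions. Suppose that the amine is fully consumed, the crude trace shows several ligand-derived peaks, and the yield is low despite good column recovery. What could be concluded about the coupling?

**Model answer.** Loss on the column is the obvious concern, but recovery is stated to be good.

Low yield with many peaks can mislead when those peaks are product carrying removable groups. With unprotected DOTA p-nitrophenyl ester, the conjugate can bear one to three extra p-nitrophenyl groups, and 3 hours at 70 °C before HPLC converts these into product. Their origin is unknown, but they presumably occupy the chelator's free carboxylic acids.

In this reagent, all three of those positions are blocked as tert-butyl esters, so such adducts aren't expected. The ordinary conclusion holds: part of the amine has gone into other products. Purify the desired conjugate without a heating step, identify the by-products by mass, and adjust the coupling accordingly.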